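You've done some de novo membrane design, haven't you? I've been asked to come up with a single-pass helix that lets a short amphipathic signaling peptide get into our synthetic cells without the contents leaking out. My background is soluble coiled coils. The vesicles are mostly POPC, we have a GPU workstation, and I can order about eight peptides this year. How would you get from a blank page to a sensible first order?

I haven't done bench work myself, but I would start with a plain hydrophobic helix carrying a short polar stripe. The aim is to loosen lipid packing and give the cargo contacts in the bilayer core without opening a pore, which is still an experimental goal.

1. Establish the assay first. Measure background entry and leakage with cargo alone, since amphipathic peptides can cause both. Use 100 nm vesicles, an entry readout that excludes surface binding, such as encapsulated split luciferase with tagged cargo, and calcein release in parallel.

2. Build a core of 20 to 23 residues, mostly leucine and alanine, with tryptophan near the interfaces and two or three lysines at each end. Use fewer if the cargo is strongly cationic.

3. Make 20 to 30 variants with one to three asparagine, glutamine or serine residues on one face, varying their depth. Your heptad instincts apply, but buried asparagine and glutamine drive association in membranes, so watch for bundles.

4. Screen in POPC for stable insertion and clustering. Use Martini 2.2 with Lennard-Jones interactions between proteins reduced by 10%, since Martini 3 can wrongly eject such helices. When shortlisting, count nearby water and also lipid tail beads within 2.0 nm of the helix laterally and 0.5 nm of the midplane. Favor low tail counts, since central polar residues can ease crossing by depleting tails without admitting water. Evidence for this is mixed, and it may not apply to charged or nonhelical cargo, so check it as you umbrella sample cargo crossing for about ten, including the wettest. Start with 0.1 nm spacing and several hundred nanoseconds per window, extending until converged. Rank roughly by barrier, since thinning alone can mislead, and check finalists atomistically for continuous water paths.

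5. Order five peptides: three varied candidates, a nonpolar control, and your favorite with its polar residues moved toward one end. Ask for about 5 mg each at 90 to 95% purity, with net peptide content. Save three slots for a second round.

6. Dissolve in TFE or HFIP, quantify by A280, and dry with the lipid at peptide to lipid ratios of 1:1000, 1:300 and 1:100. Measure incorporation before ranking, and choose the best uptake at acceptable leakage.

Test the winner early in your real synthetic cells, since residual oil from emulsion methods can change permeability. If all fail, tuning the cargo's hydrophobicity is simpler where modification is allowed, while alpha hemolysin suits cases where only macromolecules must stay inside.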